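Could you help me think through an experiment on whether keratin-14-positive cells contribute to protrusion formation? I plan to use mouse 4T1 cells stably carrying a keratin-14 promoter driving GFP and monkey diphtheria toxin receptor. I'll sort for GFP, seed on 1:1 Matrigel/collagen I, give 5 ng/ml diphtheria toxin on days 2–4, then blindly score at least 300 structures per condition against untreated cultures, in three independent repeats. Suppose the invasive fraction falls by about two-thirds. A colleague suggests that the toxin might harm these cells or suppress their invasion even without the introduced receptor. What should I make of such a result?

I'll start with what the toxin could do without the introduced receptor. It enters through membrane-bound HB-EGF, and the mouse version binds it so poorly that mouse cells are roughly a thousandfold or more resistant. Your 5 ng/ml is about 80 pM, far below the concentrations normally needed to harm them. Nonspecific uptake would have to be extraordinarily efficient to remove two-thirds of invasion, and I would expect negligible buffer or contaminant carryover at this dilution.

Next I consider the other materials. The monkey receptor is itself a growth factor precursor and could affect motility, while sorting stresses cells and collagen encourages protrusions. But both arms share these, along with GFP and Matrigel, so they mainly set the baseline. The gel might slow toxin delivery, which would weaken the effect.

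Then I think about the intended killing. Because you sort for GFP, many cells may still carry the receptor on day 2, so treatment could remove a substantial share of each structure. Scoring a fraction helps, but dead remnants should not count as noninvasive structures, and I would note structure size. This limits any claim that these cells are uniquely invasive, though it leaves their contribution intact.

I would read the reduction as receptor-dependent ablation, supporting a contribution of keratin-14-positive cells to protrusion formation. Your colleague's explanation is very unlikely at this dose, and treating parental 4T1 cells would be a simple confirmation. The result would not show that the keratin-14 protein itself is required.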